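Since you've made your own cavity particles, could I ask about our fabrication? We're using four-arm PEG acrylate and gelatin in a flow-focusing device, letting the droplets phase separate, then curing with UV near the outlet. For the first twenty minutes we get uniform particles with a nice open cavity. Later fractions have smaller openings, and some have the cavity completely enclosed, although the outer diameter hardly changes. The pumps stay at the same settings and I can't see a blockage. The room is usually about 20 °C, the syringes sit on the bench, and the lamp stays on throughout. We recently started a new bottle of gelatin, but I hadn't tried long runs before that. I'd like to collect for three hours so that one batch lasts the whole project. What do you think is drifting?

I haven't made particles myself, but my best bet is that the gelatin is cooling and starting to set in the syringe and tubing. Porcine or bovine gelatin gels gradually at 20 °C, which can slow phase separation so that you cure the droplets before the gelatin reaches their surface. That would narrow or close the opening with little change in diameter. Your new bottle could contribute if its Bloom strength is higher, but the change within a run points to time or temperature.

I'd hold the gelatin syringe, tubing and chip inlet at about 35 to 37 °C, with the remaining stock capped and warm. Temperature also shifts the phase boundary, so check that droplets still separate fully before the UV, and lengthen the delay line if needed. Cold-water fish gelatin stays liquid at room temperature and is a good alternative, though you'd need to retune the concentrations. If you already use it, look at the lamp first.

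The lamp is my second suspect, since it can warm the outlet region or drift in output, while stray UV can start curing upstream. Let it stabilize before collecting, cover the syringes and upstream channels with foil, and monitor temperature and intensity at the curing spot. Third, if PEG and gelatin share a syringe, they may be separating there, so feed them separately.

To tell these apart, wait for the drift, then swap in freshly warmed gelatin and its tubing, leaving the lamp on. Recovery implicates the feed. If nothing changes, try fresh PEG and initiator, then let the curing region cool. Droplets that look normal just before the light point to the curing step.

For the long run, collect 15-minute fractions and pool only those whose openings pass inspection. If the drift persists, several short runs with fresh solutions, pooled and aliquoted, will still give you one consistent batch.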